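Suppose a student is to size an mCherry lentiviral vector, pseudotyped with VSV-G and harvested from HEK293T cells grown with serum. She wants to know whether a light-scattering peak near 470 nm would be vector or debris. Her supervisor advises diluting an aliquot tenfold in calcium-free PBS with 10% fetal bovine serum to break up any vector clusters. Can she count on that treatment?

1. Does the treatment work?

Yes. It essentially removes the cluster peak from harvest, and freshly dispersed particles pass a 0.2 µm filter.

2. Could she use plain PBS and filter instead?

No. Clusters persist when serum protein is scarce relative to virus, and filtration then removes about half the p24 capsid protein.

3. How should she decide?

She should measure tenfold dilutions with and without serum, before and after filtration, at fixed settings. If serum removes the peak and signal above the matching blank survives filtration, she should report clustered vector, sized unfiltered.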